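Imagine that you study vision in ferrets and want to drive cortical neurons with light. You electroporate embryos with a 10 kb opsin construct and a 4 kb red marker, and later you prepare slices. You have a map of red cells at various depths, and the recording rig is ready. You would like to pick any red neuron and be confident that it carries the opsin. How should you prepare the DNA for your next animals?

Most of you would add more opsin plasmid, fearing that it dilutes out before the late neurons are born. But extra copies don't move faster. Tissue seems to act like a gel, holding large DNA near the ventricle, among cells that produce later-born, superficial neurons. Your small marker also reaches older cells, so it is the deep red neurons that may lack opsin. Pad the marker to 10 kb, and check for matching supercoiling by running both uncut. The evidence is modest and comes from mice, so stain for opsin across depths in your ferrets.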